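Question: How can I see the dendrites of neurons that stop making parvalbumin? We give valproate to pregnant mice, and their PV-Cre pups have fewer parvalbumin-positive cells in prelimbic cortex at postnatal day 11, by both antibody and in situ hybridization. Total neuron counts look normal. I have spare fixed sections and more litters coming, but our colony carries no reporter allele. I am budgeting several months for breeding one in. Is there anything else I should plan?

Best answer: You may not need that cross. Cre can remain after parvalbumin transcript and protein become undetectable. Stain treated and control sections from your intended injection age for Cre with parvalbumin protein, and separately with its transcript. If treatment raises the fraction of Cre-positive cells lacking parvalbumin while total Cre counts hold steady, your cells are accessible. Promptly inject a Cre-dependent herpes simplex reporter, collect three days later, and trace the parvalbumin-negative labeled cells too, checking leak in Cre-negative pups. Evidence is limited to neonatal mice and retention time is unknown, so restain before changing ages.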